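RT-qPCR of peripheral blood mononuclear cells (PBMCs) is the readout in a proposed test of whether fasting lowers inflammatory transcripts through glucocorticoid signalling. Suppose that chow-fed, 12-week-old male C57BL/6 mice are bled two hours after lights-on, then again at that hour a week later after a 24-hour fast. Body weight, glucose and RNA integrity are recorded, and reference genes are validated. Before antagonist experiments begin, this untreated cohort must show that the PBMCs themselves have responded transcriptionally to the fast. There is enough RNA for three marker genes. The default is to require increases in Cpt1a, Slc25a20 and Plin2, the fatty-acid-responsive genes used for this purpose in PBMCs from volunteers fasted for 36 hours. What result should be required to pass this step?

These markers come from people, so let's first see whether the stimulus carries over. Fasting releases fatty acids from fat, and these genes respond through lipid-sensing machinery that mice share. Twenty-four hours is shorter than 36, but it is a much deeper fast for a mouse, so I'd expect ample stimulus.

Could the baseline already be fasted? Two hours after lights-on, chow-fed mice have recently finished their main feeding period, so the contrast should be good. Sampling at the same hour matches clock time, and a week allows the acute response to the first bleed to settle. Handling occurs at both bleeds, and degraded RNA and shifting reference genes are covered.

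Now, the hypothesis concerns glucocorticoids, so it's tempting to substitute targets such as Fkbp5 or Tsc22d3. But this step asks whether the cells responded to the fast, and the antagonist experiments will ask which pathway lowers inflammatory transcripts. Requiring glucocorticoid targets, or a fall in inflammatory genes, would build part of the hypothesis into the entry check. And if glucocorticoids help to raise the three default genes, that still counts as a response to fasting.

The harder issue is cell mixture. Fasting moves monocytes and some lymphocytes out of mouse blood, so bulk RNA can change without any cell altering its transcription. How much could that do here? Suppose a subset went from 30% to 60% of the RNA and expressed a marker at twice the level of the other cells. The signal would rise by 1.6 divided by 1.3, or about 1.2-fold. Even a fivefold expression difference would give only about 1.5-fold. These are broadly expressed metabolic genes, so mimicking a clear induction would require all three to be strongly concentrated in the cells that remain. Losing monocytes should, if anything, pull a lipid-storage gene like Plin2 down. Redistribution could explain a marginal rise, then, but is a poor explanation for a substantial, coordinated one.

That makes a clear rise believable, but a gate also needs a believable failure. I haven't yet asked whether mouse PBMCs could respond to the fast without raising these genes. The panel's only stated validation is in volunteers, and having the same lipid sensors doesn't ensure that they dominate in the same cells of both species.

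The argument takes me only as far as that doubt. The rest is empirical: after a 24-hour fast, mouse PBMCs can show little change in Cpt1a or Slc25a20 and a decline in Plin2, even though the cells have responded. Their response tends to appear as reduced Srebf1, Insig1 and Scd1, which fits with falling insulin. Findings conflict somewhat from one laboratory to another, so neither pattern is guaranteed in this colony.

I'd therefore make Srebf1, Insig1 and Scd1 the provisional panel and rehearse the protocol in several extra males of the same age, to verify a measurable decline before touching the limited RNA. With that confirmed, the criterion is a decrease in all three across the cohort, with confidence intervals for the paired changes excluding no change. Increases in the human markers shouldn't be a condition for starting the antagonist work.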